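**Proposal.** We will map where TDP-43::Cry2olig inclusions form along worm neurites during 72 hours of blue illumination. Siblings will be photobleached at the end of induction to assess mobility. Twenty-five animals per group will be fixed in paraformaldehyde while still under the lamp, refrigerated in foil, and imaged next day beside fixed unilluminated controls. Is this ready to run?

**Review.** A quick mobility test followed by an overnight wait made me pause, because short observations miss slow responses. Urinary tract tissue carrying BK virus, for example, can seem not to make APOBEC3 defence enzymes unless kept for about three weeks.

In living worms, these inclusions can be immobile after six dark hours yet dissolve at around twelve, with signal eventually mainly nuclear. Reports are mixed, so anyone holding live animals should measure that lifetime and work within it.

However, that reversal needs time in living neurons after the light goes off. Your animals are fixed under illumination, so the inclusions are crosslinked in place before darkness begins. You also make no claim about their permanence. Go ahead as written, and image the next day.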